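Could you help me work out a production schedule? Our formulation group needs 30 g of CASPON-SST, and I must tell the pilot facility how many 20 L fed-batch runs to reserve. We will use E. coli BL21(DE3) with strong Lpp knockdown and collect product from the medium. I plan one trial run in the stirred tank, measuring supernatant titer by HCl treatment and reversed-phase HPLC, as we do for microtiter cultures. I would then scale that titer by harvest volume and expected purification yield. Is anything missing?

Your schedule depends on the titer, so measure it by SDS-PAGE of untreated supernatant. With strong Lpp knockdown in a stirred tank, your HPLC assay often misses nearly all the extracellular CASPON-SST. You could reserve far too many runs or abandon a workable process. Good performance in microtiter cultures does not carry over, and clear peaks from spiked standard do not demonstrate recovery of the cells' own product.

Here is what I would do for the trial.

1. Arrange a matching knockdown culture without product induction, to be sampled at the same ages.
2. Collect early, middle and harvest samples. Spin down the cells and split each supernatant, leaving one portion free of acid and unfiltered.
3. Heat that portion in SDS sample buffer and load several dilutions on a 10–20% Tricine gel, along with a dilution series of purified peptide and the uninduced control.
4. Stain with Coomassie. If the control has a strong band where the product runs, establish your band's identity first. Quantify intact peptide only, within the linear range of the standards.
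5. Calculate titer in g/L as micrograms in the band divided by microliters of original supernatant in the lane.
6. Put the other portions through your HPLC assay. Wherever it reads low, run prepared and untreated material side by side, at equal amounts of original supernatant. If the band disappears, work on sample preparation. If it remains without a corresponding peak, verify its identity before changing the chromatography.

HPLC can take over once it agrees with the gel on these reactor samples. Compare them afresh if the facility changes the medium, scale or knockdown strength.

For the booking, multiply the gel titer at harvest by the liters of supernatant and your fractional purification yield to get grams per run. Divide 30 g by that figure, round up, and reserve that many runs.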